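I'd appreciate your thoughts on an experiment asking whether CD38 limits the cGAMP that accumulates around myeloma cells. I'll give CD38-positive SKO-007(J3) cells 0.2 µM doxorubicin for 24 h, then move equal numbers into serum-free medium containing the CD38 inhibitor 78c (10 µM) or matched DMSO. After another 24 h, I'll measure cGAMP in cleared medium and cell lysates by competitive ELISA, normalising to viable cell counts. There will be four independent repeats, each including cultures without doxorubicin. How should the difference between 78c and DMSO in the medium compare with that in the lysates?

Doxorubicin damage can expose DNA to cGAS, which makes cGAMP in the cytosol, and some of this is then exported. Most CD38 has its catalytic domain facing outwards, so any direct binding or breakdown would mainly affect the exported pool. Serum-free medium helps by removing serum enzymes that degrade cGAMP.

Could 78c instead change cGAMP production, for example by raising NAD and altering DNA repair? Both arms receive the same doxorubicin exposure before the inhibitor is added, and a substantial later increase in production should also appear in your lysates, so the design already addresses this. Your viable counts will likewise flag a large difference in cell death.

CD38 is best characterised as an NAD-consuming enzyme, so the size of any effect on cGAMP has to come from the experiment. If your hypothesis is right, the 78c-to-DMSO ratio should be larger in the medium than in the lysates. Expect more cGAMP in the medium, most clearly after doxorubicin, with little or no change in the lysates.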